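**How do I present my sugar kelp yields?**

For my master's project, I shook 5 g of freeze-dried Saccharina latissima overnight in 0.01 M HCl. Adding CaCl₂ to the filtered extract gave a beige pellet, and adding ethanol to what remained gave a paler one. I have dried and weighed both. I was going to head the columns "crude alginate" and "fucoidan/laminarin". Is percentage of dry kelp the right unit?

**Best answer:** Yes, but both headings could be wrong. Such mild acid extracts little alginate, and your beige pellet may contain more fucose than mannuronic acid. Its weight could overstate alginate severalfold, conceivably over tenfold, though evidence is scant. Meanwhile, alginate can reach the ethanol pellet.

Wash, dry, reweigh and hydrolyse both, including a known alginate for recovery, then name them from their chromatographed sugars. Add the recovery-corrected mannuronic and guluronic acid mass fractions, multiply by 0.907, and multiply by each pellet's percentage yield. Otherwise, write "CaCl₂-precipitated solids, alginate content undetermined".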